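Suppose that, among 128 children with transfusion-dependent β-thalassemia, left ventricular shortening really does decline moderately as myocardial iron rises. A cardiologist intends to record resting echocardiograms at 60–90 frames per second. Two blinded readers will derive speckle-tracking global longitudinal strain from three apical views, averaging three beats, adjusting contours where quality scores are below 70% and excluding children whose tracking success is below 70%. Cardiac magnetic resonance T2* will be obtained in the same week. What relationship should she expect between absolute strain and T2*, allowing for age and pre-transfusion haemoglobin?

Iron shortens T2*, and weaker shortening reduces absolute strain, so the two should be positively correlated: children with lower T2* should have lower absolute strain.

Poor ultrasound images could undermine this if tracking errors were large enough to swamp the relationship, or if they consistently lowered strain in the most iron-loaded children. Neither is likely here. Children generally have good acoustic windows, 60–90 frames per second suits resting heart rates, and poorly tracked studies are corrected or excluded. Averaging three views and three beats reduces random error, while blinding keeps knowledge of iron status from influencing the contours. Myocardial iron does not itself degrade the ultrasound image, and T2* is measured independently. The remaining error should mainly add scatter and weaken the correlation slightly, and 128 children are ample for detecting a moderate effect.

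She should therefore expect a moderate positive association that persists after adjustment for age and haemoglobin, with the lowest absolute strain tending to occur at T2* below 20 ms, and especially below 10 ms.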